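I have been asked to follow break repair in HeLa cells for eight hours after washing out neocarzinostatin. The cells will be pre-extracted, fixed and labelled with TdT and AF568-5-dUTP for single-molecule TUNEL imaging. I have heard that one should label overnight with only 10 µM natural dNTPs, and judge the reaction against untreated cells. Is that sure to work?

Does the recipe respond to real breaks? Yes. In one human cancer line at least, neocarzinostatin raises the signal's overlap with Ku and MRE11. Is it the best recipe, or does it catch every break? Neither is known. Shorter reactions and extra dNTPs are said to yield fewer signals, but those could be lost breaks or lost background. Chasing the highest count could leave me calling background unrepaired damage.

I'll begin with 94 µL Click-iT TUNEL buffer, 4 µL kit TdT, 50 µM dye-dUTP and 10 µM dNTPs, which I'll take as the total. That sits for 12 hours at 37 °C in a humid box.

Before the time course, I'll label freshly damaged and untreated cells that way, then for just one hour, then with 100 µM dNTPs, including enzyme-free controls for both durations. With one set of thresholds, I'll calculate damaged minus untreated clusters per nucleus.

Overnight stays if it clearly leads and its enzyme-free count is low. Otherwise I'll use the best clean performer, and plot repair as the shrinking excess over untreated cells.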